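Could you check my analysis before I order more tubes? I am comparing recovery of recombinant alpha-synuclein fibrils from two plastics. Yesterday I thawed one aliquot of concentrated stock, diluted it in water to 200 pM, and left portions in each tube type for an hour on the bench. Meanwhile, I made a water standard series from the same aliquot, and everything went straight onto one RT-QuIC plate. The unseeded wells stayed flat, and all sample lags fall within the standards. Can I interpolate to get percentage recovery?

Yes, ordinary interpolation suits this experiment.

Such calibrations can fail when fibrils are frozen and thawed after dilution in water. That can shorten lags, particularly in the weakest tubes, so accelerated standards make unknowns read low. Your only freezing happened to the concentrate, and every well descends from that one aliquot. Whatever it did is shared by samples and standards, which also share a diluent.

1. Hide the tube identities and score each lag as the final reading before fluorescence departs from baseline.
2. Plot the standards against log concentration and fit lag = a − b × log10(C) over the straight portion, with C in pM.
3. Confirm that your samples lie on that portion, then calculate C = 10^((a − lag)/b) for each tube.
4. Calculate percentage recovery as 100 × C/200.
5. Repeat with independently prepared dilutions, and compare the plastics on the log scale, because modest scatter in lag becomes a sizeable fold difference in concentration.

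You need no freezing correction or additional handling experiment. If one plastic consistently gives better recovery, order that one.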